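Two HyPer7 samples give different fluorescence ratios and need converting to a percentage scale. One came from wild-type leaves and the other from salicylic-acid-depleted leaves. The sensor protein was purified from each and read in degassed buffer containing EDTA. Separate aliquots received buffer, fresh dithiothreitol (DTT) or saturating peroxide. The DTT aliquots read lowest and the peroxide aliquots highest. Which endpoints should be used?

Use each sample's own DTT and peroxide readings. DTT can give a falsely high minimum in living tissue with altered redox balance, such as salicylic-acid-depleted or peroxidase-overexpressing leaves, probably because the cells respond by making peroxide. These samples are purified protein, so no cells remain to respond, and DTT lowers the ratio against buffer as expected. With R = F488/F405, take Rmin from DTT and Rmax from peroxide, then calculate 100 × (R − Rmin)/(Rmax − Rmin). The index describes the protein as prepared, since purification can change its oxidation.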